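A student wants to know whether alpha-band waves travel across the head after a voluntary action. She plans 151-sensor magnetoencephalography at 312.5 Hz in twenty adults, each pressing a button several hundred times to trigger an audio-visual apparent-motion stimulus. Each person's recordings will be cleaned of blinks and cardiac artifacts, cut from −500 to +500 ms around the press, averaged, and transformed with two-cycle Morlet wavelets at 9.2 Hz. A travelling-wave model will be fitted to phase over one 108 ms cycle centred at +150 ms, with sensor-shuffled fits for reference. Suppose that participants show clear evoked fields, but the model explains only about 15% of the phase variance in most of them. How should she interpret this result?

Averaging keeps activity that has the same phase at a given sensor and time on every trial. Alpha oscillations are largely ongoing, and a button press need not reset them. If a wave crosses the head on every trial but varies in starting phase or direction, its peaks and troughs cancel. With random phases, averaging 400 trials would leave roughly one twentieth of the single-trial amplitude.

That matters here because phase is extracted after averaging. At +150 ms, the surviving 9.2 Hz signal will mostly reflect the motor and sensory evoked fields, which can arise from fixed sources and fit a travelling wave poorly. Clear evoked fields show that the recording and event timing worked, but say nothing about the activity that cancelled. Sensor shuffling cannot recover it either, since it only tests whether the average has more spatial order than chance. A fit of 15% could therefore occur whether individual trials contain strong waves or none.

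She should apply the wavelet transform and model to each trial, compare those fits with a reference that preserves spatial smoothness, and then summarise fit quality and direction across trials.

For now, she can conclude only that the press-locked average is poorly described by her wave model at this frequency and latency. Whether alpha waves travel across the head after the action remains open until she analyses the single trials.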